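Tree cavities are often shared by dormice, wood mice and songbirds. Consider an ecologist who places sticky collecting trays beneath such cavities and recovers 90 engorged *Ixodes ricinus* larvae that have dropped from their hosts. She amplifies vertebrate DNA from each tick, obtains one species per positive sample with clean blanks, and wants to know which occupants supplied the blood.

Most people would assign each detection to the latest meal, and here that is correct. The reading fails in questing adults, where larval host DNA can persist across two molts and appear alone or beside the nymphal host. Reports of that persistence vary, so work on adults should include a check using ticks with known feeding histories.

An engorged larva, however, has just taken the first meal of its life and carries no older one. The ecologist should record each detected species as that larva's host and report its proportion of all detected meals.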